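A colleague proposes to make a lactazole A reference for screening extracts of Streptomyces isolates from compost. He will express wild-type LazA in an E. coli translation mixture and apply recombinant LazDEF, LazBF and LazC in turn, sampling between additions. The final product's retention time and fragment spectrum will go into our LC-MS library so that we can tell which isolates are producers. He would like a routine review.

The additions need changing. Without LazC present, the dehydratase also modifies Ser4, so this route ends mainly in Dha4-lactazole. Its doubly charged ion falls at m/z 692.20 instead of 701.20, and true producers would fail to match. Combining only the last two additions leaves one dehydration undone, giving 710.20.

He should introduce all five enzymes at time zero, accompanied by Streptomyces tRNA-Glu and glutamyl-tRNA synthetase. This makes authentic lactazole A with under 1% of the miscounted dehydration products. I recommend approval with that revision, provided both neighboring ions prove negligible.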